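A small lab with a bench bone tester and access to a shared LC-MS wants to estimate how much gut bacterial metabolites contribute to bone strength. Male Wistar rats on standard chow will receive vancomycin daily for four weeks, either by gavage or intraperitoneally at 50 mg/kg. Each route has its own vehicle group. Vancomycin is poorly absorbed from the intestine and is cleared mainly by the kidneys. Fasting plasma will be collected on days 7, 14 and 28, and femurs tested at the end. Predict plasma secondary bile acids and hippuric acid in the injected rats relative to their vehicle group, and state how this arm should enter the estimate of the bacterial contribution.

We would like the injected rats to have systemic drug exposure with untouched gut bacteria, so let's see where the dose goes. From the peritoneum it enters the blood, and most leaves in urine. But mainly renal clearance leaves room for a little to reach the intestine through bile or across the gut wall. Once there, poor absorption keeps it in the lumen, moving towards the caecum.

Would a little matter? A 300 g rat receives 15 mg daily. If we guess that 1% reaches the gut, we have 150 µg in roughly 10 g of contents, or 15 µg/g. Susceptible Gram-positive bacteria are inhibited at around 1 to 2 µg/mL. The fraction is uncertain and binding will lower the free concentration, but even a minor route could be active, and we are dosing for 28 days.

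The clostridia that make secondary bile acids are vancomycin-sensitive, so we expect deoxycholic and lithocholic acids to fall. Hippurate depends substantially on bacterial conversion of chow polyphenols to benzoate, which the host conjugates with glycine, so its production should fall too. However, hippurate leaves through the kidneys, and any vancomycin nephrotoxicity could mask that decline in plasma. Fasting limits meal-related variation, and the vehicle groups cover handling and injection stress, but neither separates these drug effects.

Now suppose we subtract the injection effect on bone from the gavage effect. If both routes suppress bacterial metabolites, we subtract away part of what we want to measure. We also remove a systemic drug effect that the gavaged rats, absorbing very little, hardly experienced.

We therefore predict lower secondary bile acids and, less securely, lower hippurate in the injected rats, probably by less than after gavage. The risk of gut exposure is too substantial to use them as a bacteria-intact control. We would estimate the contribution from gavage versus its own vehicle, as the effect of vancomycin-sensitive bacteria, and report the injected arm separately as a mixed gut and systemic exposure, interpreted alongside its measured metabolites.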